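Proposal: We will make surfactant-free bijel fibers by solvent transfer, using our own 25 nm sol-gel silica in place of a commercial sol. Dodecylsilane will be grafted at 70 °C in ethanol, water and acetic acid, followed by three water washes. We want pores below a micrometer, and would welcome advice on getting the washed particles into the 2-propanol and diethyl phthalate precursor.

Review: The undecided step takes a surface from water into another solvent. Such a move need not reset it, because the charge acquired in its last aqueous surroundings can influence how it behaves afterwards.

Here those surroundings are the third wash, which is likely to remain near pH 3. In the established system, that gives pores around 10 µm, roughly ten times coarser than those from more ionized particles. Nobody knows why, and your silica may respond differently, but a direct transfer could lead you to reject a usable material.

I recommend bringing the grafted silica to pH 7–8 while it is still in water. Add 0.1 M NaOH gradually, stopping on the meter reading and staying well below pH 10, where silica dissolves. Then centrifuge and redisperse twice in 2-propanol, finishing at 30–40 wt% solids. Because the silica is new, cross pH 7 and 8 with 13% and 17% functionalization, and include an unadjusted portion. If the effect carries over, confocal sections should show finer pores in the adjusted samples, from core to rim.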